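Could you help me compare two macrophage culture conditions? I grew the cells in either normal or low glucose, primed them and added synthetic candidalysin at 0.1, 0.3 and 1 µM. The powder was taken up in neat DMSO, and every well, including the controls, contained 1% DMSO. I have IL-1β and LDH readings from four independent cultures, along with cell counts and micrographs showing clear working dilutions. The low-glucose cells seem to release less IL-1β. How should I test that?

Most people would start by comparing the two dose-response curves, and that is the right choice here.

I would hesitate if the powder had gone into water. Candidalysin can then persist as microparticles that make it seem weaker and provoke NLRP3 activation when cells engulf them. A difference between your conditions might then reflect particle uptake. Reports on this vary among labs, so it is worth looking at each new batch under the microscope. Your powder went straight into DMSO and your dilutions are clear, so you have no reason to remake anything.

First, subtract each condition's own vehicle reading and adjust for cell number. Next, fit a model with glucose, dose and their interaction, treating each independent culture as a block. Average technical replicates beforehand, and use a suitable transformation if the spread grows with the mean. Report the difference at each dose with its confidence interval. Finally, plot LDH alongside IL-1β to see whether the lower cytokine release accompanies a change in cell damage.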